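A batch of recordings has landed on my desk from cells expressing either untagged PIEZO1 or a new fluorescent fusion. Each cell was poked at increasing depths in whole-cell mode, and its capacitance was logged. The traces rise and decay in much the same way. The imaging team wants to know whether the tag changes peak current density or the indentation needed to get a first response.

Would relaxation under the probe matter here? It would if I were judging inactivation from decay, since fading force can close channels and disguise a defect. Findings on that are mixed, and I would check such a claim with pressure clamp. But the team wants amplitude and threshold, which poking measures usefully. I will divide each maximal peak by capacitance, take threshold as the first depth beyond contact that gives current clearly above noise, and compare the groups. I will report both as poke-evoked properties, using the recordings I already have.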